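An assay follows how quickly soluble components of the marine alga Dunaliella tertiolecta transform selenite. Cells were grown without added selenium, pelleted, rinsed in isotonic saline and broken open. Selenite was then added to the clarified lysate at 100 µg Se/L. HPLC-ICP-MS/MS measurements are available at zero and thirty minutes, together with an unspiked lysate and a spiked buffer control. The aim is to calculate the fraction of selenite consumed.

Measured selenite is the sum S = I + E + A, where I came from inside the cells, E from their surfaces and trapped medium, and A from the spike. In selenite-grown cells, saline leaves part of E to masquerade as I, which justifies three phosphate washes. Here selenite was first supplied after lysis, so E is effectively zero and the saline rinse suffices. Subtracting the unspiked lysate value B leaves A = S − B. The fraction consumed is therefore 1 − A(30 min)/A(0 min). Compare it with any loss in the buffer control, as usual.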